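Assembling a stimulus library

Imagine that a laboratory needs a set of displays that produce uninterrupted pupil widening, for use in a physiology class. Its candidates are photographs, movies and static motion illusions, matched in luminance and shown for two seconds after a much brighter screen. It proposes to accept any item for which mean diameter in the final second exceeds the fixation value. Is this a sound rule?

The rule can admit the wrong items. Illusions shown this way narrow the pupil within the first second, and the rebound can pass for steady dilation. A mean across both seconds conceals the narrowing too.

Inspect each candidate's trace from onset, subtracting the average of fixation's final 500 ms. Using windows fixed from pilot data, report an early fitted slope, for example over 400 to 650 ms, together with late and overall means. Reject items with a reliably negative early slope, and accept those whose traces widen without a dip.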